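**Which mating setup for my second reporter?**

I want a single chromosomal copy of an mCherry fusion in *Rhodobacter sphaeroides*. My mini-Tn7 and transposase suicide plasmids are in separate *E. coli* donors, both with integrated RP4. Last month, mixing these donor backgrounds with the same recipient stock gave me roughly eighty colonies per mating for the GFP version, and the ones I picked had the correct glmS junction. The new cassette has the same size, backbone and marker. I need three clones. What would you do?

Repeat last month's procedure. Wild-type *R. sphaeroides* can give no integrants with just two RP4 donors, and that is when an extra conjugal helper strain, or tnsABCD expressed beforehand in the recipient, is worth the effort. Your GFP result shows that delivery and transposition already work well enough with your stock, and an equivalent cassette should supply far more than three clones. Mate the recipient with both donors, select and counterselect as before, and streak several colonies. Keep three that pass junction PCR and show mCherry fluorescence.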